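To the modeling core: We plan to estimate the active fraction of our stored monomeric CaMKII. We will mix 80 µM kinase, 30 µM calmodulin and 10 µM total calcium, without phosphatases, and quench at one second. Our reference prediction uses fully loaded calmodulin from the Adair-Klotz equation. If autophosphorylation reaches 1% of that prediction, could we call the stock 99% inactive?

Reply: Dephosphorylation would be the usual suspect, but your mixture has no phosphatase. Your reference, however, describes a brief, undersupplied reaction as though it had settled. When several sites must fill at different speeds from a small pool, few molecules may have them all occupied at once.

That probably applies to calmodulin, whose N-lobe releases calcium quickly while its C-lobe fills slowly. You could end up discarding healthy enzyme.

Under your conditions, equilibrium loading predicts about 100 times more autophosphorylation than lobe-resolved kinetics. Letting only fully loaded calmodulin bind errs the other way, but just three- to fourfold. These factors lack experimental validation, yet could account for your whole shortfall.

Recalculate the reference with rate equations for zero, one or two ions per lobe, both free and kinase-bound. Conserve calcium, and confirm that fully loaded species together never exceed 2.5 µM before comparing your stock with the prediction.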